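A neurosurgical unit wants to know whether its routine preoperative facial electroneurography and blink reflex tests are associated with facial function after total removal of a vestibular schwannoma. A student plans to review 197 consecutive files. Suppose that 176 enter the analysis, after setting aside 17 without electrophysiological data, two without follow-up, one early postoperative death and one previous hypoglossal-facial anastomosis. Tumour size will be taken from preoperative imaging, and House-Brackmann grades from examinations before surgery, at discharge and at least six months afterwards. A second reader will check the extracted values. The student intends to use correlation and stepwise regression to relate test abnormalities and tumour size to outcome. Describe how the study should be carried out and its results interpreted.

This is a retrospective cohort study, so the student should obtain approval for record review and define the variables before extraction. These include the electroneurography amplitude relative to the healthy side, blink reflex abnormalities and tumour size. The House-Brackmann grade at six months or later should be the primary outcome, with the discharge grade secondary because early weakness often recovers.

The exclusions total 21 of 197, about 11%, and should be listed. Most reflect missing tests, and consecutive sampling with almost complete follow-up leaves limited room for selection bias.

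The point that most affects interpretation is that larger tumours can cause both abnormal tests and worse outcomes. A simple correlation could therefore reflect size alone, but the planned regression can address this. Tumour size and preoperative grade should be kept in the model while the test results are entered stepwise. Since grades are ordinal, Spearman correlation and ordinal or logistic regression are suitable, with effect sizes and confidence intervals reported. With 176 patients, a few predictors can reasonably be examined, although stepwise selection tends to overstate their strength.

The study can answer the unit's question. A test that remains associated with late facial function after adjustment carries prognostic information beyond tumour size and clinical examination. One whose association disappears has no demonstrated added value, and if no association appears, the confidence intervals show how large an effect could have been missed.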